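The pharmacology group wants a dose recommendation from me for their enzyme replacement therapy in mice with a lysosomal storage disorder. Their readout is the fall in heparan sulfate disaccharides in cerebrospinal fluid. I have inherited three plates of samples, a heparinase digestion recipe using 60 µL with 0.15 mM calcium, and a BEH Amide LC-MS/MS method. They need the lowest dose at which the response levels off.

That plateau depends on small peaks being measured correctly to the last injection. If isomers start merging, inflated values could make an effective dose look inadequate. Heat alone would stop my enzymes, but calcium-containing digests reportedly spoil BEH Amide separation quickly unless EDTA is added.

So once digestion is complete, I will bring each well to 2.5 mM EDTA. With 50 mM stock, that takes 60 × 2.5 / 47.5, or 3.2 µL. I must confirm that this exceeds calcium plus magnesium, counting what the fluid contributes. Calibrators and blanks get identical handling, with internal standard already in.

Next come 10 minutes sealed at 95 °C, 5 minutes at 3,400 × g, filtration through 30 kDa regenerated cellulose, and an equal volume of acetonitrile. I will avoid polyethersulfone and polypropylene filter plates, which can shed PEG-like material.

The column effect is only thinly documented, so I will intersperse a pooled control and inspect its retention, widths and isomer resolution. Only if those hold will I fit the dose-response curve.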